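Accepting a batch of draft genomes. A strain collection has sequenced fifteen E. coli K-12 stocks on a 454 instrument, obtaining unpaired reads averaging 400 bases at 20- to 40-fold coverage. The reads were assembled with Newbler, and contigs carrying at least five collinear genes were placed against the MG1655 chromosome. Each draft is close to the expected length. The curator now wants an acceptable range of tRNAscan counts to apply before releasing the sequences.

Most people would start with the 86 annotated tRNA genes and allow a small shortfall. A more cautious person might subtract duplicate copies, assuming that each array collapses to one copy of each gene. Both targets are too high. A repeat longer than a read breaks the contig, and the whole locus tends to disappear. Short contigs from such regions can also fail the five-gene placement rule. Since tRNA genes are concentrated in tandem arrays and rRNA operons, a sound draft retains only about half of them.

The curator should set the range in five steps.

1. Start from 46 genes, with a provisional window of 39–53. This is a reasonable margin for K-12 and this pipeline, but it is not a validated threshold.
2. List the reference tRNAs in rRNA operons and in repetitive tandem arrays of roughly 400 bases or more. Subtract every one of them from the total, keeping no representatives. The result is approximate because a few survive.
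3. Check which listed loci coincide with contig breaks in the batch, and adjust the list accordingly.
4. Process several trusted assemblies identically and centre the window on their median. Record whether the count covers all contigs or only the ordered sequence. Run tRNAscan on MG1655 too, so that annotation differences are not mistaken for assembly losses.
5. Align any outlier to MG1655 before considering resequencing. Genes missing at shared repeat breaks are expected, whereas an isolated tRNA missing from unique sequence needs investigation.

Raising a stock from 20-fold to 40-fold coverage will not bring the genes back, because the new reads are no longer than the old ones. Contig number is a better guide to inadequate depth. Nor do normal total length and coding gene count imply full tRNA recovery, since the lost loci occupy very little of the chromosome. The range must be recalibrated if the collection changes assembler or adopts paired reads.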